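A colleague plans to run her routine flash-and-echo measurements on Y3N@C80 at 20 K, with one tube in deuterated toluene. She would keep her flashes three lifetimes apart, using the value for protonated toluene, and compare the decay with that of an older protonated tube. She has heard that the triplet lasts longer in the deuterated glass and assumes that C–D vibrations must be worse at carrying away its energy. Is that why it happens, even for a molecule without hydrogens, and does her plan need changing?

The triplet does appear to last about a third longer in deuterated toluene at 20 K. Her explanation is a possible one, since solvent C–H vibrations may take up the energy more readily than C–D vibrations. It has not been demonstrated, and differences in residual oxygen or in how the samples froze could also produce the gap. Whatever is responsible, decay rates add. When the total is only a few per second, losing about 1 s⁻¹ makes a noticeable difference.

The most important change is to her timing, and it does not depend on the cause. The fraction of triplets remaining after an interval T is exp(−T/τ). Three lifetimes leaves about 5%, and a lifetime one third longer raises that to about 10%, which can distort the signal. She could safely keep the old rate only with a spacing of about ten of the old lifetimes.

She should proceed in this order.

1. Cool the deuterated sample she intends to use to 20 K.
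2. Measure echo intensity as a function of time after the flash, covering about five expected lifetimes.
3. Fit the fast and slow parts separately. Spin–lattice relaxation is much quicker than triplet decay here, so the slow part gives τ.
4. Halve the repetition rate and measure again, continuing until neither τ nor the signal per shot changes.
5. Run her experiments at f ≤ 1/(5τ), keeping carry-over under 1%, and state the matrix and its isotopic composition with the result.

One new tube against one old tube cannot show that deuteration is responsible. For that claim, she needs at least two samples in each solvent, all degassed and frozen identically. If the gap between solvents is clearly larger than the scatter between duplicates, she can credit it to deuteration. If it is not, she should report the lifetimes without that attribution and time her flashes by her own sample's τ.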